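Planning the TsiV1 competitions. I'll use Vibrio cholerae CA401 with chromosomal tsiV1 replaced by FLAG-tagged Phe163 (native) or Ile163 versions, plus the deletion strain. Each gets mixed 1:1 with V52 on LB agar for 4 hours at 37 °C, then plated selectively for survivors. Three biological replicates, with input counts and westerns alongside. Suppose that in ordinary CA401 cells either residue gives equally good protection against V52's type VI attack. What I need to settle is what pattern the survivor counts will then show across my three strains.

I'm thinking first about what this assay usually measures, which is V52 killing a susceptible prey such as E. coli. It relies on close contact, prey that doesn't kill the attacker first, and selection that recovers only the prey. Four hours on agar provides the contact. CA401 is a classical strain, so I expect no effective type VI counterattack, and I only need its selective marker to exclude V52.

Using another V. cholerae adds a requirement. TsiV1 neutralises TseL, but V52 also delivers VasX and VgrG3. If CA401 were defenceless against those, all three strains could die and hide the difference. However, classical strains carry immunity modules matching V52's, and immunity genes can be expressed from their own promoters without a working secretion apparatus. Changing tsiV1 leaves the other two in place, so I expect the deletion to expose TseL sensitivity specifically.

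Then I wonder about the FLAG tag. TsiV1 must reach the cell envelope, so a tag that disrupted its export signal could impair protection while still giving a western band. Nothing here suggests that placement, and a short tag away from the signal is usually tolerated. Both versions also share the tag and chromosomal location. To separate them, it would have to interact specifically with residue 163, and to flatten the whole pattern, it would have to nearly abolish function. Neither seems likely, although including untagged CA401 would show whether protection is complete.

I therefore expect the Phe163 and Ile163 strains to give similarly high survivor counts, with recovery at or above input, and the deletion strain to fall clearly below both. As a rough estimate, that gap could be one to a few orders of magnitude. The deletion's loss shows that TseL attack occurred, which lets me read the matching counts as equivalent protection under these conditions.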